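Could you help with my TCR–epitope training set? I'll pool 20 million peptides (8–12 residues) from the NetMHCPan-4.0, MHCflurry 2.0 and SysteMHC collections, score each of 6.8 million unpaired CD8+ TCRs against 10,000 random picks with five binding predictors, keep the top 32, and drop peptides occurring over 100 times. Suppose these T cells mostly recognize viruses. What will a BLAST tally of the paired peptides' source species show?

A viral majority among the paired peptides would require the pipeline to carry the T cells' real specificities through to its output. However, each receptor can only choose among the candidates offered, and those reflect how the databases were assembled. These collections are dominated by mass spectrometry of MHC ligands from human cells and tissues, with some mouse and other material. Any decoys retained from training files are also largely drawn from host proteins. Viral peptides, mainly from binding assays, are a small minority.

The question is whether scoring can overcome that starting composition. Keeping 32 of 10,000 selects the top 0.32%. If, as a rough illustration, 2% of the pool is viral, each draw offers 200 viral peptides, and they would need to be selected about 50 times as readily as the others to fill half the slots. Yet a receptor's true epitope, even if present in the pool, has only a 1 in 2,000 chance of being drawn. Nearly all winners will therefore be unrelated peptides that score well. Predictors generalize poorly to unseen epitopes, and combining five will not cancel biases they share through overlapping training data.

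The frequency cap does not restore the balance. Each peptide is offered about 3,400 times and selected about 11 times on average, so the cap removes broadly favoured peptides regardless of species. It may even remove the familiar viral epitopes that the predictors prefer.

The BLAST tally will most likely be dominated by human and other eukaryotic sources, with viruses a small minority, even though the T cells mostly recognize viruses. Short conserved peptides will also scatter hits across related mammals. Tallying a random sample of the pool with identical settings should give a similar distribution. For a mostly viral training set, annotate sources first and enrich or resample by category, treating the resulting proportions as an imposed assumption and the pairs as unverified.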